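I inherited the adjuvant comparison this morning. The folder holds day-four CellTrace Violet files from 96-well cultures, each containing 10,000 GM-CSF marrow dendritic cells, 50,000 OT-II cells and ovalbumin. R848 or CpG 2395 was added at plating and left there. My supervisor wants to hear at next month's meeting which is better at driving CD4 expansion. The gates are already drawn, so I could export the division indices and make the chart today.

That chart could mistake strong suppression for weak stimulation. I should expect both nitric oxide and prostaglandin E2 here, so L-NMMA alone would leave the cells mostly arrested. I need fresh wells with 40 μM L-NMMA, 10 μM indomethacin, both and neither, each scaled to its own antigen-only control.

Can I then trust the doubly blocked winner? I cannot assume so. The agonist with milder suppression and less nitrite and prostaglandin E2 in drug-free wells might win in mice. That clue has little evidence behind it, so I'll measure those and request a day-eleven immunisation readout.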